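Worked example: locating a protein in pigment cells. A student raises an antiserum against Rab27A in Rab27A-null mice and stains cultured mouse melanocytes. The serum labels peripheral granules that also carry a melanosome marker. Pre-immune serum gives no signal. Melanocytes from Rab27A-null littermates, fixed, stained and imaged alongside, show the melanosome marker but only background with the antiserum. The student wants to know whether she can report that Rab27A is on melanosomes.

She can report that localization. Staining for one member of a conserved family becomes misleading when the serum also binds a paralog in the same compartment, especially if the target is scarce in the cells examined. Raising the serum in a knockout does not exclude this, because an animal can make antibodies that recognize paralogs it still expresses. Blank pre-immune serum does not exclude it either, since those antibodies arise during immunization.

The deciding observation here is the loss of staining in the littermate melanocytes. They match the experimental cells in species, cell type and handling, and they retain the gene for the paralog Rab27B. Staining supplied by that paralog should have persisted. It did not, so there is no need to adsorb the serum or measure the rest of the family.

The analysis therefore proceeds as usual. Image several independent cultures at fixed settings, subtract background, and score the fraction of labeled granules that carry the marker. Present the null cells beside the wild type, and state that Rab27A localizes to melanosomes in these cells.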